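Mapping the protein MPP8 is meant to tell you where the silencing complex HUSH sits on the genome. But MPP8 can bind without HUSH, so after a perturbation its signal may persist or grow while the complex departs. You find out by measuring the defining subunit, TASOR.

Now take O4, a marker of myelin-forming oligodendrocytes. Give rat fat stromal cells the single factor Sox10, and they display O4 without fully converting, so an incomplete recipe looks successful. In both cases, manipulation has separated the marker from the whole that it stood for.

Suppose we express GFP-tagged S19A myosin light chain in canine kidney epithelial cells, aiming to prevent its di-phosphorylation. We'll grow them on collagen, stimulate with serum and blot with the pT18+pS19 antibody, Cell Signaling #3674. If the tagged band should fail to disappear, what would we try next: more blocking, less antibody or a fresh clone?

Notice that we've altered the target while trusting the old meaning of its marker. That lets an incomplete form pass for the complete one. Light chain phosphorylated only at T18 would be our MPP8 without HUSH, or our half-converted cell, and we might reject a perfectly good mutant. The resemblance is one of logic, since the molecular explanation here is probably that binding rests mainly on pT18.

In endothelial cells, this antibody detects wild type and S19A on blots, but neither T18A nor T18A/S19A, even though native lysates and immunofluorescence make it look strictly di-phospho-specific. For kidney cells that is a suspicion, so count the phosphates next. Run all four constructs on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, and probe with #3674 and for total light chain. If we're right, the S19A signal should align with singly phosphorylated, identically tagged wild type.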